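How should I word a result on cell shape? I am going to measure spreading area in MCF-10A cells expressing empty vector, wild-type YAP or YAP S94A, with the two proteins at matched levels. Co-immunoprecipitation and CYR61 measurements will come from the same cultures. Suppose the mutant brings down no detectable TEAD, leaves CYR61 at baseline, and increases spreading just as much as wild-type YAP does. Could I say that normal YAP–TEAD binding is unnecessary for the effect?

Yes, that conclusion would be sound.

The case that calls for more work is a response that disappears with S94A. The mutation weakens association with serum response factor as well as preventing TEAD binding, so a lost response cannot be assigned to one partner. In MCF-10A cells, for instance, S94A induces neither IL6 nor mammospheres, whereas depleting TEAD in cells overexpressing wild-type YAP increases both. For a phenotype that vanished, you would deplete TEAD with YAP kept wild-type before calling it TEAD-dependent.

In your scenario, the mutant gives the full response. There is no missing activity to divide among lost partners. Your co-immunoprecipitation would confirm that TEAD binding is lost, the CYR61 measurement would agree, and the cells would spread regardless. Weakening an additional interaction does not undermine that reasoning, and you do not need a knockdown to make this claim.

Show the binding and spreading data together, and state that overexpressed YAP increases spreading in these cells without normal YAP–TEAD binding.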